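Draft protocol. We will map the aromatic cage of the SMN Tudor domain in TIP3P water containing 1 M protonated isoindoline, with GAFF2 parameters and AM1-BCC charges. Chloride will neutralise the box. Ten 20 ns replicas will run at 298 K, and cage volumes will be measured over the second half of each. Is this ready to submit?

Comments. So many cations raise the question of net box charge, but the chloride answers it. My concern is that a potentially self-adhesive molecule is used at one high concentration, where association can cancel the benefit of adding more. Some sticky protein domains likewise give smaller, non-fusing droplets when concentrated, possibly because their contacts grow too strong.

Your probes could be tied up away from the cage, making it seem reluctant to open. Despite its charge, isoindoline π-stacks under these conditions and mixes unevenly. Before submitting:

1. Check a pilot for persistent stacks and a ring-centre radial distribution peak at 3.5–6 Å.
2. If they appear, add an uncharged dummy atom at each ring centre, with dummy–dummy Rmin = 12 Å and ε = 0.0001 kcal/mol.
3. Zero its Lennard-Jones terms with all other types.
4. Confirm that the peak disappears, and discard the mixing period.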